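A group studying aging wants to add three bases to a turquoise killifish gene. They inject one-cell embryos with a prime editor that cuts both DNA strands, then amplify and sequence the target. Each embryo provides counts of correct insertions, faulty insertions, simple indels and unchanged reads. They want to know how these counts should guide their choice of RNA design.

Start with a pegRNA bearing about 13 nt of homology, and compare designs by the exact fraction of all reads. Both choices follow from how the alleles arise.

The editor cuts, then extends one DNA end by copying the guide, which establishes the first junction. With an armless springRNA, end joining must close the second and often does so imprecisely. A copied arm can anneal across the break, which probably explains its severalfold advantage in zebrafish.

Now call the four counts E, F, D and U, in the order given. Yield is E/(E + F + D + U), while precision is E/(E + F + D).

Copying onward into the scaffold contributes to F. An abasic spacer blocks that copying but supplies nothing to align the second junction. In zebrafish embryos, unlike human cultures, F falls with no detectable rise in E. If the difference ends up in U, halving the edited total doubles precision and leaves yield untouched.

This rests on a few zebrafish loci, so check it in about ten individual killifish embryos per design.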